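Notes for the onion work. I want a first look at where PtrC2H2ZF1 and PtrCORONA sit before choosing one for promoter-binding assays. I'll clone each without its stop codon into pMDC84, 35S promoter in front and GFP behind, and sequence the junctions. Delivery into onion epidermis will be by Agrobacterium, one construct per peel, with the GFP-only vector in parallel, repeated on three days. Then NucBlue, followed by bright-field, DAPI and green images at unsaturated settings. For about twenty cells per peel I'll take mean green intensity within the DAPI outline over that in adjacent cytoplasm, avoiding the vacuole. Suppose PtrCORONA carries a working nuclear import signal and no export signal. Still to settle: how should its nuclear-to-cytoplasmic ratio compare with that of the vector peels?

The vector peels won't give you a neutral baseline of one. Free GFP, at about 27 kDa, diffuses through nuclear pores, and onion cytoplasm is such a thin layer that its pixels include some dark vacuole or wall. The thicker nucleus therefore looks brighter even at equal concentrations.

Could the tag make your fusion look nuclear too? GFP has no import signal, and its nuclear presence mostly reflects its small size. CORONA is a large HD-ZIP III protein, so the fusion, at roughly 120 kDa, should hardly enter passively. Cleaved GFP would pull the ratio toward the control value.

The thickness bias should largely cancel if you sample comparable cytoplasm in both groups. Background cancels less well, because the fusion will probably be dimmer, so subtract it using untransformed cells. Neither error is likely to hide the severalfold enrichment that active import usually produces.

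With working import and no export, PtrCORONA should give a clearly higher nuclear-to-cytoplasmic ratio than the vector peels. Expect green concentrated within the DAPI outline, while free GFP also lights up the cell rim and cytoplasmic strands. If the fusion's cytoplasmic signal is indistinguishable from background, report its ratio as a lower bound.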